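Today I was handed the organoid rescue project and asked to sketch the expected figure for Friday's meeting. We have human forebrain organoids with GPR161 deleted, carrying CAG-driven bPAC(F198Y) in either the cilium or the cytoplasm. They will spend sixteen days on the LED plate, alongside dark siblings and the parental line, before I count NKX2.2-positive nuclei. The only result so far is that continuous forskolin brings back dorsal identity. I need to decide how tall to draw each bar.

I will draw both lit bPAC bars low, the parental bars high, and the dark bPAC bars at or somewhat below parental height. My instinct from the zebrafish literature was to leave the cytoplasmic bar tall. However, forskolin already tells me that untargeted cAMP can dorsalise this tissue, and a strongly expressed cyclase running for sixteen days should do likewise. Support for this is still narrow, so I cannot promise equal effects. I will calculate dark minus lit ventral fraction for each construct and put a confidence interval on the difference between those changes.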